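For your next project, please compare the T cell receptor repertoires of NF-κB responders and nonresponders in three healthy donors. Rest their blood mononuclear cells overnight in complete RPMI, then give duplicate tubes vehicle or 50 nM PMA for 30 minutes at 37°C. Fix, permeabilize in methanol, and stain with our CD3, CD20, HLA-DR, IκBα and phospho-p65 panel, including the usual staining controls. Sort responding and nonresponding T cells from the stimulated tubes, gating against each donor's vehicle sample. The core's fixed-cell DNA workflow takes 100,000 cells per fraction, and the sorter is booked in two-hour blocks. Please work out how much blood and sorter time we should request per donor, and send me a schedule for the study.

Both requests depend on the rarer fraction, so I first need to know how many T cells will fail to respond. PMA bypasses the receptor and activates protein kinase C directly, and I expect 50 nM for 30 minutes to switch on nearly all of them. If 1% remain negative, T cells make up half the sample, and I lose half during staining and half again in sorting, collecting 100,000 takes 80 million mononuclear cells. That means about 80 mL of blood before duplicates or vehicle tubes, and over five hours at 2,000 events per second.

Even if I collected them, those few negatives could be mostly damaged or poorly stained cells, so more blood would not make their repertoire meaningful. I am less worried about B cells and monocytes, which the panel excludes, or fixation, which the core's workflow accommodates. Shortening the stimulation would leave more negatives, but many would simply be late responders. Lowering the dose should instead separate cells by activation threshold, although I can't predict the right concentration, and any repertoire difference may reflect naive and memory composition.

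If the smaller fraction reaches 20%, the same losses require only four million cells per tube. Duplicate stimulated and vehicle tubes then take 16 million, with staining controls and overnight losses bringing that to roughly 25 million. The two stimulated tubes would take about 35 minutes to sort, leaving time for setup and gating.

I'll request a 10 mL pilot draw, a 30 mL main draw and one two-hour sorter block per donor. In week one, I'll titrate PMA from 0.05 to 50 nM on an analyser, choosing for each donor a dose that leaves at least 20% clearly in each gate by IκBα and phospho-p65. Bookings will be confirmed once that split appears. Weeks two and three cover the main draws, each followed by overnight rest, stimulation and sorting, and the fractions go to the core in week four.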